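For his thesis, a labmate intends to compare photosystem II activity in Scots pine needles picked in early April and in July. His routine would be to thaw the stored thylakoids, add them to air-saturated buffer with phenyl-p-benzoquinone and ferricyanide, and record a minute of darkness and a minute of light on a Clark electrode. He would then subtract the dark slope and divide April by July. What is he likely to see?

He may well see July traces that climb and then bend downward, and April traces that go negative. Thawed pine thylakoids can take up oxygen under illumination despite the acceptors, and the electrode shows only the balance. His dark subtraction misses this uptake entirely. Dividing by July will not cancel it either, because it is stronger in early spring. He could end up declaring functional April membranes dead.

The change that matters is to start every run without oxygen. He should bubble nitrogen through the buffer and acceptors until the signal reads zero, then add the thylakoids. Bubbling for a further 8–10 seconds, until it reads zero again, is a workable way to remove the oxygen added with them. He can then stop the gas, seal the chamber and illuminate for 60 seconds.

With that change, he should expect a late plateau in July and a slow rise in April. Since the oxygen produced could feed uptake again, these remain net measurements. He should purge both sets identically and compare their net yields.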